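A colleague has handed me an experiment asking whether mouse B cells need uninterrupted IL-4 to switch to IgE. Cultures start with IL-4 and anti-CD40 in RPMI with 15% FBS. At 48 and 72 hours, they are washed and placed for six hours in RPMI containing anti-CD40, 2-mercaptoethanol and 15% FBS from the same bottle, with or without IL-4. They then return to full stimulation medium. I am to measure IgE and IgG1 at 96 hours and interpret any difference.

IgE switching in these cultures depends partly on glucocorticoids supplied by serum, whereas IgG1 switching is much less sensitive to them. That matters whenever a medium change leaves cells without serum for hours. Two six-hour gaps can selectively lower IgE, and I would normally cover them with about 100 ng/mL corticosterone or dexamethasone.

This schedule looks similar, so I have reread the recipe. Both temporary media contain 15% FBS from the original bottle. The cells keep their usual glucocorticoid source, and the arms differ only in IL-4. There is nothing to replace. Extra steroid could push IgE above its normal baseline, so I will run the straightforward paired comparison.

1. I will divide each mouse's cells between interrupted and continuous IL-4, at equal density.
2. I will wash both arms identically at the start and end of each interval, so that handling and fresh medium affect them equally.
3. At 96 hours, I will count viable cells and treat samples with 0.1% trypsin for one minute. This removes receptor-bound IgE that could make unswitched cells appear positive.
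4. I will quench with cold serum, fix, permeabilize, and stain for IgE and IgG1, applying the same gates to both arms.
5. For each mouse and isotype, I will subtract the continuous-IL-4 percentage from the interrupted-IL-4 percentage, after averaging replicate wells.
6. I will report the mean differences with 95% confidence intervals, treating mice as the independent units and showing viable counts beside them.

If IgE falls, I can attribute that to interrupting IL-4, even if IgG1 holds steady. The counts will help me judge whether poorer growth or survival contributed. If IgE does not fall, my conclusion will cover only these two short interruptions, since signaling may persist for a while after the cytokine is washed away.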